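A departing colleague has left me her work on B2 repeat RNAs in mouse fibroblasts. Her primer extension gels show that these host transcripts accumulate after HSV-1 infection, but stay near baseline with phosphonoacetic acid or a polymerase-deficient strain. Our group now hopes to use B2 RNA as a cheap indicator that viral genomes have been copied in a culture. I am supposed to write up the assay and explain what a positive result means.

Viral RNA output depends on both the number of templates and how heavily each is transcribed. Her two negative controls cut template number, so they probably cut expression too. B2 might be reporting that expression, in which case a busy but nonreplicating virus would give us a false positive.

I will challenge the assay with an established ICP4 mutant, since it accumulates immediate-early transcripts without copying its DNA. Mock, wild type, and her two controls will run in parallel, all with genome qPCR and B2 measurements.

I also need viral abundance in each culture. After checking that rRNA is unchanged, I will add spike-ins to matched quantities of total RNA, deplete, and sequence. Dividing viral reads by spike-in reads and multiplying by a million avoids the bias that variable shutoff puts into library totals.

If B2 rises while genomes stay flat, and a northern blot agrees, a positive cannot certify replication, whatever the mechanism. If B2 stays low, that reassures me only if the mutant makes as much viral RNA as an infection that induces B2.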